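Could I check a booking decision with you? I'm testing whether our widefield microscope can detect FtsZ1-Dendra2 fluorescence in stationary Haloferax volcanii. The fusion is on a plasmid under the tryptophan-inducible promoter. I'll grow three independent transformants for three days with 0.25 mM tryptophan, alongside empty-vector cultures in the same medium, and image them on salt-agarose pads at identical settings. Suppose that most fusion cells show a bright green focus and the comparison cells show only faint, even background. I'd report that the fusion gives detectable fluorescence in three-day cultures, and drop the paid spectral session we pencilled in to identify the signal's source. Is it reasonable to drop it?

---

The main alternative to Dendra2 is fluorescence that the cells generate themselves. Stationary cultures can accumulate fluorescent metabolites or inclusions, so a bright focus in a three-day Haloferax cell would be ambiguous alone. However, the empty-vector cultures share the age, medium, tryptophan, pads and imaging settings. Native material produced by ageing or tryptophan metabolism should appear in them too, and they show only faint, even background.

The fusion could conceivably stress cells into making a fluorescent body that the controls lack. That would require a bright new native signal in most cells across three independent transformants, when those cells already encode a green fluorescent protein fused to something that assembles locally. Nothing described favours that more elaborate explanation.

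Cells may also consume the inducer over three days, and dense cultures can run short of the oxygen needed for chromophore maturation. Both would weaken the signal, so neither undermines a positive result. Finally, the focus might be aggregated fusion protein or a Dendra2-containing fragment. That would matter for a claim about FtsZ1 localization or function, but the proposed claim is only detectability, and a spectrum would not distinguish those forms anyway.

Dropping the session is reasonable. With the stated result, the signal is very likely from Dendra2, and the matched controls support reporting detectable fluorescence in three-day cultures.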